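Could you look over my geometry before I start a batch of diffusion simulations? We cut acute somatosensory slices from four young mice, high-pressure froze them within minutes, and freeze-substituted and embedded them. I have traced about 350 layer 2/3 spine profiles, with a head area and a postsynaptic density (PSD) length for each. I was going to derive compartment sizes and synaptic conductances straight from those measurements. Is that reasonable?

Yes, use the dimensions you measured. Head size becomes a concern when slices are immersed in aldehydes and conventionally dehydrated, which can shrink heads while leaving PSDs as they were. Such material needs a calibration for each structure, starting from ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs. Findings vary among labs, so check those factors against frozen tissue if you ever add chemically fixed samples.

Your slices were high-pressure frozen and freeze-substituted, which makes them the very reference that such a correction aims to match. Enlarging these heads would only dilute your simulated signals.

Proceed with your plan. Confirm that every profile has a PSD, faces a vesicle-filled bouton and lacks mitochondria. Check the pixel size, and follow the curve of each PSD when measuring it. Derive compartments from heads and conductances from PSDs, allowing as usual for random sections missing a head's widest point. Compare the four mice, and mention in your report that slices only approximate living brain, since cutting can cause swelling.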